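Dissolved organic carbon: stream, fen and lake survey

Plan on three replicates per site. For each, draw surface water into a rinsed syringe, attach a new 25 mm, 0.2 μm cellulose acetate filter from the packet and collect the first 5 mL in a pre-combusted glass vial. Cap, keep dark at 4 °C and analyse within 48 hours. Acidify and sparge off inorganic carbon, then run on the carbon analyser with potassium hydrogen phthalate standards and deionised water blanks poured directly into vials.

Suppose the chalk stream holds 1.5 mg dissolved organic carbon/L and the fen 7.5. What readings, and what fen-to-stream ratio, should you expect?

The carbon budget of each vial is small. Five millilitres contains 7.5 µg of carbon from the stream or 37.5 µg from the fen, so every 5 µg of contamination adds 1 mg/L.

A 25 mm cellulose acetate membrane weighs roughly 20 mg and carries soluble manufacturing residues and wetting agents. Releasing just 0.1 percent of that mass would supply about 10 µg of carbon, more than the stream sample contains. Prolonged leaching is a lesser concern, because this pool largely washes out within a few tens of millilitres. Here, however, nothing is discarded, and the vial collects the most contaminated portion. The poured blanks never touch a filter and will look clean, while replicates may agree because each uses a new one.

The chalk stream also carries perhaps 50 mg/L of inorganic carbon, so 1 percent left behind would add 0.5 mg/L. Adequate acidification and sparging normally remove much more completely than that, making it a minor concern.

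Both readings should therefore be high by a similar absolute amount, roughly one to several mg/L depending on the filter lot. An addition of 2 mg/L would give 3.5 for the stream and 9.5 for the fen, a ratio of 2.7 against the true 5. Additions of 1–5 mg/L would give ratios of about 3.4–1.9. To recover readings near 1.5 and 7.5, each filter should be flushed with at least 30 mL of sample before collection, with deionised water blanks filtered identically to confirm that the rinse suffices.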